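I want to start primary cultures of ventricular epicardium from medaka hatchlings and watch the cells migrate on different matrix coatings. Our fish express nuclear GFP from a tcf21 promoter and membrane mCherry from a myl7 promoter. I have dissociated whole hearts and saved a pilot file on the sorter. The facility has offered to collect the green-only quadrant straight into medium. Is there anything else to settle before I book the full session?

First find out whether that quadrant holds the cells you want. In larval zebrafish, some ventricular tcf21-positive epicardial cells are weakly positive for myl7:mCherry-CAAX. A green-only gate discards them and probably leaves too much outflow tract epicardium. The evidence covers one reporter pair at 96 hours post fertilization, and the cause of the signal is unknown, so you need to check medaka directly.

1. Set your thresholds with nonfluorescent, GFP-only and mCherry-only hearts. Then display red intensity for every live GFP-positive singlet.

2. Before rejecting anything, image intact hearts of the same age on a confocal, with enough sensitivity to see faint mCherry. This step matters most. Use single optical sections, since projections merge epicardium with the muscle beneath it. Count green-only and double-positive cells on the ventricle and on the outflow tract.

3. If the double-positive cells are ventricular epicardium, keep them, either in the main gate or in a second tube. Collect red cells without GFP as cardiomyocytes. If the epicardium has no red signal, the facility's gate is fine.

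4. Work out what exclusion would cost. With V ventricular and O outflow tract epicardial cells, losing a fraction f of the ventricular cells raises the outflow tract share from O/(O+V) to O/[O+(1−f)V], assuming equal recovery.

5. Compare the double-positive fractions from the sorter and the microscope. Real doublets still occur, so also confirm that the sample is enriched for the medaka counterparts of postnb, wt1a and aldh1a2, and depleted of sarcomeric transcripts, relative to cardiomyocytes. General epicardial markers cannot tell you which region you collected.

6. Because you want ventricular cultures, cut off the outflow tract before dissociation. Even the wider gate admits its cells.

If you later compare genotypes, record each sample's double-positive fraction and match ventricular coverage where possible, checking that the chosen mutants still have their phenotype.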